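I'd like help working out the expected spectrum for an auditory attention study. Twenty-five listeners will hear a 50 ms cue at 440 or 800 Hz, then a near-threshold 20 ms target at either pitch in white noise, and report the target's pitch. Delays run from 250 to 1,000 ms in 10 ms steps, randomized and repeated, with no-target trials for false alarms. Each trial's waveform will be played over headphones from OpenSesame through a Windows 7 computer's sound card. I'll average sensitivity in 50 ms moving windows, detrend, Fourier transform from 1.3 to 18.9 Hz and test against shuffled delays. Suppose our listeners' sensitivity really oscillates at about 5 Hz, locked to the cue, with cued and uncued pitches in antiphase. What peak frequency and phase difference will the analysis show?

The timing that matters is the interval between cue and target. Windows 7 and an ordinary sound card can delay playback by tens of milliseconds, and that delay can vary between trials. However, each trial is played as a waveform containing both sounds, so a late start shifts them together. Their separation is set by the sample clock, whose error is far below a millisecond over one second. Even if the sounds were triggered separately, random jitter with a 10 ms standard deviation would reduce a 5 Hz amplitude by only about 5%, and it would take roughly 40 ms to halve it. Playback timing therefore should not alter the result.

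The moving average is a low-pass filter, but a 50 ms window spans only a quarter of the 200 ms cycle and retains about 90% of the amplitude. It treats cued and uncued series identically, preserving their relative phase. It does suppress frequencies near 20 Hz, so the shuffled data should pass through the same smoothing and detrending.

The short record limits frequency precision. Seventy-six delays at 10 ms spacing give Fourier bins about 1.3 Hz apart, with the nearest at about 5.3 Hz, or about 5.6 Hz if incomplete windows at the ends are dropped. The record still contains nearly four cycles, so linear or low-order detrending will remove little of the rhythm. Leakage will broaden the peak without appreciably moving it.

The analysis should show a peak at about 5 Hz, in the bin near 5.3 Hz for the full record, for both cued and uncued pitches, with a phase difference of about 180°, equivalent to 100 ms. The two conditions should be transformed separately, since pooling would cancel the rhythm, whereas their difference will show it most strongly.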